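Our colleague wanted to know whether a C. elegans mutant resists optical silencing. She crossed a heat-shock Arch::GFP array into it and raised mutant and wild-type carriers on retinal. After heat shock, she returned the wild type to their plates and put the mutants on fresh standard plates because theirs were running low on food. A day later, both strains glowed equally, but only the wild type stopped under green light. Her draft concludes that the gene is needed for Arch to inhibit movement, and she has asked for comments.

The mutants left retinal at the moment they began making Arch, while the wild type kept eating it. That difference alone could explain the whole result. Unbound retinal appears to become insufficient within about 6 hours, and induced Arch takes roughly 12 hours to become fully effective. Wild-type worms handled like these mutants would also be expected to show essentially no paralysis. Equal fluorescence does not settle the matter, since the fusion glows whether or not it holds retinal.

The quickest check is to put the day-old induced mutants on food containing 500 µM all-trans-retinal for at least 3 hours and illuminate them again. That is long enough to load existing protein. If they now stop, missing cofactor is the likely explanation.

She should then repeat the comparison as follows.

1. Heat shock late L4 larvae of both genotypes together at 37°C for 30 minutes.
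2. Divide each genotype among continuous retinal feeding and immediate withdrawal, alongside siblings never given retinal. Keep all at 20°C in darkness. Any replacement plates for the continuous groups must also contain retinal.
3. Test everyone at one time between 12 and 24 hours after induction. If standard plates are necessary, move both genotypes at 24 hours and test then, because Arch that has loaded stays usable for at least a day.
4. Calculate 550 nm intensity as power divided by illuminated area, and cover about 2–16 mW/mm² so that a partial difference is visible.
5. Compare the fractions stopping in the continuously fed groups. Confirm that the withdrawal groups resemble the never-fed ones.

Only a deficit that persists with matched feeding would support a role for the gene. The timing estimates rest on little evidence and could differ in a mutant, so she should also try a later test on continuously fed animals before calling them resistant.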